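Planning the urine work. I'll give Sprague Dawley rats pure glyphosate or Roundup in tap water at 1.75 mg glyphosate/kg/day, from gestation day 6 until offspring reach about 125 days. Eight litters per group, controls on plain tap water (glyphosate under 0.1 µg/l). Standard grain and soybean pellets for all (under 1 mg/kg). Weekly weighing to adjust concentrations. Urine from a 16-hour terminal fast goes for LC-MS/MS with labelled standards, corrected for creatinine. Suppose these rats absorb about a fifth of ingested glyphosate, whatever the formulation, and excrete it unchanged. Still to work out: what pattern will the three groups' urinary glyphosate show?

Your treated rats should absorb about 0.35 mg/kg/day, a fifth of 1.75, whichever preparation they drink. Since they excrete it unchanged and clear it fairly quickly, urine will mainly reflect recent intake.

Grain and soybean pellets can carry glyphosate, so I checked whether background could blur the comparison. An adult eating roughly 60 to 80 g/kg/day would ingest under 0.08 mg/kg/day even at your residue limit, which is less than 5% of the dose. Tap water adds roughly 0.01 µg/kg/day at most. Feed would need residues more than twenty times your limit to match the treatment, so background may make controls detectable but won't close the gap.

The fast could also lower the readings, because rats drink less without food. That applies to both treated groups, though, and it removes the controls' main source as well. Creatinine correction handles urine dilution, although it won't restore the missed intake, so keep the bottle arrangements the same during collection and don't read these samples as a full day's absorption.

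Expect similar, clearly elevated urinary glyphosate in the pure glyphosate and Roundup groups, with controls far lower, probably by around twentyfold or more. Assuming creatinine output of roughly 30 mg/kg/day, treated rats would average roughly 10 µg per mg creatinine, and probably somewhat less in the fasting sample. Controls should show only traces, at most a few tenths of a µg per mg.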